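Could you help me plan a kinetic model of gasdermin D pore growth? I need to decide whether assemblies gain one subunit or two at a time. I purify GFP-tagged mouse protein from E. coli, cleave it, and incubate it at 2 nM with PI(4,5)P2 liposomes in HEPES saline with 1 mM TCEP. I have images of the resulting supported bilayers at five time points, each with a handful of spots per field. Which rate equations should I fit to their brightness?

Hold off on fitting, because 1 mM TCEP can suppress stable membrane association at this protein concentration. Uninserted protein washes away, so your model would describe only what remained.

Repeat the time course without reductant, exchanging protein and caspase stocks if needed. Findings differ between labs, so keep a matched TCEP series. Compare spots per area first, and only then model sizes.

Before protecting those cysteines, check whether they are already S-acylated, which can happen in E. coli. Block with N-ethylmaleimide, treat with and without hydroxylamine, capture exposed thiols and immunoblot.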